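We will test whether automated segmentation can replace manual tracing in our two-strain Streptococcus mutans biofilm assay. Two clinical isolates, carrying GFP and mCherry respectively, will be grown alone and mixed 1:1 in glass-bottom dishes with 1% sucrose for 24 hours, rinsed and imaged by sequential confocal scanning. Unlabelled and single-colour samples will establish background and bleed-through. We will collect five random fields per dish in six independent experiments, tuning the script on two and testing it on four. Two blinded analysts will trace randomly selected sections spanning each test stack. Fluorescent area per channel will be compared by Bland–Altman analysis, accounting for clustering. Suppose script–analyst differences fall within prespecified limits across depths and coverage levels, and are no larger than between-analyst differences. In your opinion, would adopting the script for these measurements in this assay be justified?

The claim here is that a script can stand in for a person tracing the same images, so I want to know whether anything in the preparation could make that agreement misleading.

Sucrose does more than build the biofilm. S. mutans ferments it to acid, and the glucan matrix can retain acidic pockets that dim GFP more than mCherry. Both proteins also need oxygen to mature, which may be scarce inside thick microcolonies. Fluorescent area could therefore understate a strain's abundance. However, the script and analysts receive the same pixels, and the stated measurement is fluorescent area per channel. Dimming would threaten a conclusion about competitive fitness, but it only threatens this comparison if the script handles faint cells differently from people. Agreement across depths and coverage levels addresses that.

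The glucan also scatters light and blurs cluster edges, while the glass can add reflections near the base. Either could upset a threshold, but the traced sections span each stack, so those difficult regions are tested. Rinsing may remove loose biomass, and scanning may bleach later sections, yet both methods inherit those losses equally. Autofluorescence or bleed-through could fool script and analysts together, although sequential scanning with unlabelled and single-colour samples covers that possibility.

I also wonder whether the validation is too easy. Mixed cultures supply the awkward boundaries between strains, and the four test experiments are kept apart from tuning. Poor agreement between analysts could set a forgiving benchmark, but the script must also meet prespecified limits. Clustering is accounted for, so neighbouring sections should not create false precision.

Given the supposed results, I would adopt the script as planned for measuring fluorescent area per channel in this assay. I am fairly confident that the risk of it performing materially worse than manual tracing is low, because the effects I can identify either alter the images for both methods alike or would have appeared as disagreement in the test.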